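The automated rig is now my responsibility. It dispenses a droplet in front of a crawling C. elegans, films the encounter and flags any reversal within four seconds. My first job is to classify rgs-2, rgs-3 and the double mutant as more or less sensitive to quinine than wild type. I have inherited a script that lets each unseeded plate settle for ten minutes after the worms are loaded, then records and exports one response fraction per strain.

That settling period is also time off food, and it could decide my answer. At ten minutes these mutants should look defective. The singles become hypersensitive near 30 minutes, whereas the double takes more like 45 to 60. Even perfectly identical timing could therefore give me the wrong label.

I will have the script count from removal from food and record at 10, 30, 45 and 60 minutes. Every slot needs all four strains, on fresh plates loaded in staggered order. Each gets buffer, 1 mM quinine for heightened responses and 10 mM for failed ones. I want at least 40 animals per condition, spread over three days, and more for gaps below about 20 percentage points.

The export should give mutant minus wild-type response for each dose and slot, since the control drifts downward too. I will plot those values and test whether genotype interacts with time. The expected switch times are only a guide on this rig, so I will record beyond an hour if a curve keeps climbing.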